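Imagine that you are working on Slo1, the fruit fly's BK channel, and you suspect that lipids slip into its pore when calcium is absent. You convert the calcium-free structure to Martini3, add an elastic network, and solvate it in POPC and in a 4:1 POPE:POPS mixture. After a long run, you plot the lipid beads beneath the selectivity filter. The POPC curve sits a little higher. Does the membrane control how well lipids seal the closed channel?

You cannot tell until you look at the water. In atomistic simulations, calcium-free BK tends to narrow, turn greasy side chains inward and dry out. In Martini3 it can stay wet, perhaps because the network forbids those movements. A wet pore admits a few headgroups, and their number may depend on the membrane. A dry pore can take in far more lipid, with hardly any membrane preference. So build every composition twice, once wet and once dry, with everything else equal.

To make the dry version, remove the cavity water and let water beads alone feel V = ½k(R − r)² inside radius R, and nothing outside. Here r is the distance from the centre of a ring of pore-lining backbone beads. Begin with 1.1 nm, and adjust R and k in short runs until only the cavity stays dry.

In GROMACS, you request a spherical flat-bottomed restraint with a negative radius and put every water's reference coordinates at that centre. The protein could drift away from this sphere, so restrain its backbone at about 1 kJ/mol/nm² in both versions and check the alignment.

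Now run tens of microseconds per condition, preferably across independent builds for error bars. Draw a cylinder of 1 nm radius running 2 nm from the innermost filter residue toward the cytoplasm. Count water, headgroups, tails and distinct lipids. Multiply beads by four to compare with atomistic waters or heavy atoms, remembering that block by tails involves roughly twenty heavy atoms or more.

Report two membrane differences. Provisionally, the wet one describes an intermediate and the dry one the fully closed channel. Before crediting charge, run pure POPE too.

The evidence here is slim, and your network may behave differently, which is why you measure its hydration. And because you imposed the drying, you have learned neither how often it happens nor how the protein rearranges.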